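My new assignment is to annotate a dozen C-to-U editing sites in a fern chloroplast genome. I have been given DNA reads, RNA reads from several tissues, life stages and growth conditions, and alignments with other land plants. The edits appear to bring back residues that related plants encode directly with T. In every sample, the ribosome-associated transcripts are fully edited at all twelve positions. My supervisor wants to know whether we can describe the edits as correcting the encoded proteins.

The translated messages are fully edited in every sample. That means the plant makes one protein form at each site, the same form a genomic T would give.

I would distrust an argument from ancestry if editing were partial, as it often is at A-to-I sites in squid. There, two protein forms coexist, and restoring an old residue shows only that it was once tolerated. The mixture might still be valuable. I would have to keep all sites, bound how many must prefer the edited base if editability were worthless, and look for the implied substitutions. Here there is no mixture or switching to explain, so the ordinary annotation will do.

1. I'll confirm the genomic C at each position from the DNA reads, so that an assembly error cannot pass for an edit.

2. I'll check that the RNA reads map uniquely, and record coverage and editing level for each sample.

3. I'll translate each codon before and after editing, taking care with any codon that contains two sites.

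4. I'll infer the ancestral residue from the alignment and the accepted tree. Where relatives also edit the position, I'll use their mature transcripts to establish which protein they make.

5. I'll label an edit restorative when its product matches a well-supported ancestral residue, and leave ambiguous cases unresolved. Repeating the reconstruction with different outgroups will show whether the labels are stable.

6. I'll enter the edited translations in the annotation and describe the confirmed sites as compensating, at the protein level, for the genomic C.

That answers my supervisor's question for the tissues and conditions we sampled. It makes no claim about why the editing machinery arose. Labs have reached conflicting conclusions about the value of conserved editing in cephalopods, and any broader evolutionary claim of mine would need checking across species sets and ancestral calling rules. For these twelve sites, I can start annotating.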